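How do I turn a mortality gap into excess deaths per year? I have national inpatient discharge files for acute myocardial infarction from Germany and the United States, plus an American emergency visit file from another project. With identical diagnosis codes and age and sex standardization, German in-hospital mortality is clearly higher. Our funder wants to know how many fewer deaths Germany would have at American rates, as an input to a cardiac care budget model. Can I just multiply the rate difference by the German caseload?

Best answer: Fix the rates first, or your budget will treat a billing difference as lives to be saved. Someone who dies soon after arrival normally becomes an inpatient in Germany, but may be billed as an outpatient in America. Such cases barely affect the caseload, yet can represent roughly a tenth of deaths.

From your emergency file, count deaths without admission that list infarction first, E. Leave out onward transfers, who should be inpatients elsewhere, and people sent home, whose infarction was probably ruled out. With N inpatient cases and D in-hospital deaths within 30 days, replace the American D/N with (D + E)/(N + E) in each age and sex group. Multiply each group's rate difference by its German caseload, then sum.

As a check, return to the inpatient files, drop all same-day stays from both countries, survivors included, and see whether the mortality ratio shrinks similarly. Avoid that version for absolute counts, because it discards real deaths.

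Show your funder both the original and corrected estimates. Neither measures preventable deaths, since severity, coding, length of stay and prehospital deaths may also differ.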